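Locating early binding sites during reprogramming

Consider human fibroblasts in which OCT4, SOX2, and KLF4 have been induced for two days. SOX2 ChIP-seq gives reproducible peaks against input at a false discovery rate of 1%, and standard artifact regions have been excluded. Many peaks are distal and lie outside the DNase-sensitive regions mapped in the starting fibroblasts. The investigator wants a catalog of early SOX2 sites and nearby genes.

The appropriate catalog is the complete set of reproducible peaks. Rank the sites by enrichment, search around their summits for motifs, and annotate nearby genes as candidate targets. Confirm a selection by ChIP-qPCR in independent preparations, with uninduced cells as a control. As always, proximity alone does not establish regulation.

A further restriction is warranted when the protein depends on previously opened DNA. For such proteins, statistically significant peaks in closed chromatin are largely unreliable and swell the count of supposed enhancers. Analysts then retain only peaks overlapping DNase-sensitive regions from the same or a closely related cell type.

SOX2, however, is a pioneer factor. It can engage nucleosomal DNA, and binding at previously closed distal sites is an expected part of early reprogramming. A map of the starting fibroblasts also cannot show what has opened since induction. Absence from that map therefore gives no reason to reject a peak. Use it simply to label sites as initially open or initially closed, and carry both groups through the analysis.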